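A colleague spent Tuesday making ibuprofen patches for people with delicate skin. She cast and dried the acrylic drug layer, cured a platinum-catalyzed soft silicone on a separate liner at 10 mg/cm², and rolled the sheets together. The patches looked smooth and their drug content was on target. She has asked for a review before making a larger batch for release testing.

Change the assembly before scaling up. Precured silicone can look well attached to acrylic yet stay on the skin at removal. She should spread the liquid silicone over the drug layer and cure it there, initially trying 80 °C for 20 minutes. To guard against incomplete cure, she should verify less than 1% solvent beforehand and raise her borderline coat weight to 15–20 mg/cm². Support for this comes from one material pair and another drug, so she should check a small sheet for full cure, clean peeling and ibuprofen loss during heating.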